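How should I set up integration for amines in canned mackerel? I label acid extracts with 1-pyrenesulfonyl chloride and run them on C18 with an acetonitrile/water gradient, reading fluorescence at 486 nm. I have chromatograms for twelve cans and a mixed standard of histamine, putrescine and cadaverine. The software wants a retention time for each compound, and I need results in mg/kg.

Histamine with that particular label may need three retention times. It does give excimer fluorescence, but can appear as three widely spaced peaks of identical, doubly labelled mass. Your linear amines give one apiece. Entering one time loses signal, and biases histamine if that peak's share varies.

Published evidence is limited, so inject histamine alone and search the entire gradient against a reagent blank. Keep every peak that grows with concentration and shows excimer emission, then sum those areas in standards and cans alike. The last can elute just after cadaverine and inflate it, so get that pair's resolution to at least 1.5.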